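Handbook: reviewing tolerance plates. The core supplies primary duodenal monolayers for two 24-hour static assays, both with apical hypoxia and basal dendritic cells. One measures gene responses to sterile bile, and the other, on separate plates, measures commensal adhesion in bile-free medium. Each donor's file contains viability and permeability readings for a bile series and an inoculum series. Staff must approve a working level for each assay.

These readings come from wells given one challenge each. They can mislead when bile and commensals will share a hypoxic chamber, where each can offset the other's harm. Here the two never meet, so read them directly.

1. Compare each series with its untreated hypoxic wells, so that oxygen conditions match.
2. Exclude levels that raise death or leakage beyond replicate variation, because users will apply exactly those exposures.
3. Approve the passing level closest to each assay's target, since neither assay constrains the other.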